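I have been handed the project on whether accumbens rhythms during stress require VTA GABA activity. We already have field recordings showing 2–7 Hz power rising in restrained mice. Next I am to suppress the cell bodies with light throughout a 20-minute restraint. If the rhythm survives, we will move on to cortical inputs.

A surviving rhythm tells me little unless suppression lasts. Arch's big currents are tempting, but eArch3.0 can lose its hold on these cells within a minute, sending us to cortex for nothing. I'll use eNpHR3.0 at about 10 mW, which can hold for half an hour. Slice currents and short pulses can't establish that, and the sparse evidence varies between labs. I'll therefore record spikes through a full pilot restraint, plot 100 × lit / unlit restraint firing per bin, and check that the end is as suppressed as the start.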